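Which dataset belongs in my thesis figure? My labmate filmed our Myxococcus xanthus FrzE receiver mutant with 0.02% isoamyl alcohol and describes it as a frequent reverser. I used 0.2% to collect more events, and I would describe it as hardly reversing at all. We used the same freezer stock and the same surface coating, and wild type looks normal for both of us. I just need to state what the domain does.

Show both, and fill in the doses between them. This is the expected behavior when the inhibitory FrzE receiver is disabled. Mild stimulation reveals the missing brake as extra reversals, while strong stimulation nearly abolishes them, probably because the signal becomes excessive. Your dose alone would make the domain look like a required activator.

Run mutant, wild type and a kinase null together at, say, 0, 0.03, 0.06, 0.075, 0.09, 0.15 and 0.2%. Plot the points without forcing a plateau, and see where the mutant crosses below wild type in your hands.

Then do the experiment that separates too much signal from too little: delete frzZ, which encodes an amplifier. Excess signal predicts that high-dose reversals return to about the frzZ single-mutant level. Insufficient signal predicts no rescue.

To exclude alcohol damage, check that the receiver mutation also suppresses reversals in a hyperactive FrzCD background without alcohol. Throughout, count only turns with a FrzS pole switch, because stick-slip motion mimics reversals. In the thesis, say that the mechanism of the shutdown remains unknown.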